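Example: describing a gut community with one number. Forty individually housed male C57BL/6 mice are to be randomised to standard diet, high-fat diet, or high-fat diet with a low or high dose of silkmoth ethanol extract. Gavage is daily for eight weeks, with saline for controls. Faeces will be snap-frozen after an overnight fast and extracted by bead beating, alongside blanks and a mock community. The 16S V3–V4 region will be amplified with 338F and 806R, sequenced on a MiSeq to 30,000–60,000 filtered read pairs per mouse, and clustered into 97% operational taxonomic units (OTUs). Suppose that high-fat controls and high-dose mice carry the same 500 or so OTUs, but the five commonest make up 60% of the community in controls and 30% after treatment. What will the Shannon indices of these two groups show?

I start with what Shannon responds to, which is the share of reads in each OTU. It rises with both richness and evenness, and here richness is fixed. If I treat the top five as equally abundant and give the remainder the same distribution in both groups, equivalent to about 100 equally common OTUs, I get roughly 3.5 for controls and 4.3 after treatment, using natural logarithms. A perfectly even remainder would give about 4.1 and 5.4. To cancel that gain, the remaining OTUs would have to become far more uneven after treatment, and nothing here suggests that.

Could sequencing depth create or hide such a gap? Shallow sampling misses rare taxa and biases Shannon downwards, but those taxa contribute very little to the index. The bias is roughly the number of OTUs divided by twice the read count, or about 0.008 at 30,000 reads and 0.004 at 60,000. If the extract did nothing and one group happened to get all the deeper libraries, I would see nearly identical indices. Even several times that bias would be trivial against a gap approaching one unit.

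I also wonder whether extraction or primer bias could distort the proportions. Both can shift the absolute index, but they would have to hide a halving of the dominant share. With bead beating, the same primers for both groups and a mock community to reveal gross distortion, I think that unlikely.

So I expect a clearly higher Shannon index in the high-dose mice, by roughly 0.8 to 1.3 natural-log units, with the exact gap depending on the remaining abundances. That reflects a more even community, while observed richness stays at about 500 OTUs in both groups.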